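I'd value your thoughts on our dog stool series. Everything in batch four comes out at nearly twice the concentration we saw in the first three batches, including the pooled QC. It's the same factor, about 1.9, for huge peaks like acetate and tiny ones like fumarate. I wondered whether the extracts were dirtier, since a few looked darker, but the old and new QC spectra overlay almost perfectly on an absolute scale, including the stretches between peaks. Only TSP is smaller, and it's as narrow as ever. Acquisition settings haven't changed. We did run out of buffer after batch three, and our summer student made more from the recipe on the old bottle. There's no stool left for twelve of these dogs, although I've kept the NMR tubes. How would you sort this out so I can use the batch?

The new buffer almost certainly contains about half as much TSP, and the batch is recoverable. Concentrations are calculated relative to TSP, so having 53% of the expected amount inflates everything by 1.9. Binding to dirty extracts would usually broaden TSP, and your overlay shows that the metabolites haven't changed.

1. Check the student's weighings against the recipe for a dilution slip or ambiguous units. The old label could be wrong, too.
2. Measure TSP in the new buffer against an accurately weighed standard such as maleic acid, using a 30 to 60 second delay. Do the same with leftover old buffer or an old blank tube, since this establishes which batches have the right absolute values.
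3. Recalculate with the measured TSP concentration. If the old buffer was right, that means dividing batch four by about 1.9.
4. Confirm that the corrected QCs fall within the earlier scatter, and record the correction in your methods.

If there's no buffer to test, take the factor from the old and new QCs' absolute TSP integrals, or quantify against an external standard using PULCON or ERETIC.

None of this needs fresh stool, so all twelve dogs stay in. Keep their tubes capped and cold until the numbers agree, and don't top them up with TSP, which would only add pipetting error.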